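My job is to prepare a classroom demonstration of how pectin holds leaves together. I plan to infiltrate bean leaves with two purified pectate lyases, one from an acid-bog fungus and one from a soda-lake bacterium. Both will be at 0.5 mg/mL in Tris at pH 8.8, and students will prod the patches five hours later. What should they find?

I'm giving one environment to things from very different homes, and that rewards whichever is already suited to it. Neuroscientists see something comparable: whether real or simulated navigation cells show the clearer activity pattern can flip with the rule for sampling time points.

My sampling rule is pH 8.8. I suspect that the bacterial patch will soften more, and students could wrongly dismiss the fungal enzyme. Habitat is only a hint, though, since fungal lyases are usually alkaline.

Buffer pH can settle whether a lyase macerates a leaf, so I'll measure both profiles on polygalacturonate, from pH 3.8 to 10, before promising anything. Then I'll dialyze each into its optimal buffer, match protein and calcium, and infiltrate each beside its own dialysate, so students can distinguish digestion from buffer injury.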